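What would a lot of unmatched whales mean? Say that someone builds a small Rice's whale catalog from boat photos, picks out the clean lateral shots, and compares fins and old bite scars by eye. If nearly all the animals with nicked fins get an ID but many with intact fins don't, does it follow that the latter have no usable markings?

Healed cookiecutter bites on Rice's whales are depressions that can stand out in oblique photos, and they are often a plain-finned animal's main identifier. Your result could therefore mean that useful pictures were screened out. Some whales will stay unidentified regardless, but restore every frame with a legible feature, at any angle or distance, and rate image quality apart from fin presentation. Then match again, accepting an ID only when two examiners agree, one feature is conspicuous, and, for a non-distinctive fin, multiple body marks correspond.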